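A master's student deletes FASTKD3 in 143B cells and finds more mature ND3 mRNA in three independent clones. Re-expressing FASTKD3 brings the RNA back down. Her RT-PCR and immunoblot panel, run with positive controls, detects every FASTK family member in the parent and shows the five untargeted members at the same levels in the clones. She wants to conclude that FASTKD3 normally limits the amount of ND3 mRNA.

Most people would first compare parent, knockout and rescue, then assign the reversible change to the deleted gene.

Question 1. When can that reasoning mislead?

It can mislead when the parent already lacks a family member. Wild-type HAP1, for example, can lack FASTKD2, so deleting that gene may remove nothing, and deleting a relative may leave two missing. This is not seen in every laboratory, so test your own stock against an expressing line. Retest the clones too, because one protein's loss can raise or lower its relatives.

Question 2. Does either complication affect her experiment?

Neither does. Her panel shows that she began with the complete family and that the other five held steady. These are true single knockouts, and the usual comparison is right.

Question 3. What should she report?

She should plot normalized ND3 mRNA for the parent, each clone and the rescues, and conclude that FASTKD3 limits its abundance in these cells. A further claim about ND3 protein synthesis would require a translation assay.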